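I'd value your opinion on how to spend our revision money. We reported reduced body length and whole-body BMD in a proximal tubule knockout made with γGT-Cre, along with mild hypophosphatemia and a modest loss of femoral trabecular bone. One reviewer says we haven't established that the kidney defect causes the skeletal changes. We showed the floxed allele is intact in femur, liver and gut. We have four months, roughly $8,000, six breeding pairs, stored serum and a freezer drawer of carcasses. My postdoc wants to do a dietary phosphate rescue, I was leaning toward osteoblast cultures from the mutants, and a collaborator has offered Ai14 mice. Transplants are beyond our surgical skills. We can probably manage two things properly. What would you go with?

I'd do the phosphate rescue and the Ai14 cross, but first check the spines in your freezer. γGT-Cre can recombine in spine while femur tests negative, and malformed vertebrae could shorten the body and distort whole-body BMD independently of the kidney. Whether that happens with your gene is uncertain, so radiograph mutants and controls for wedging, fusion and curled tails, and run recombination PCR on vertebrae and spinal cord separately. If either is positive, treat both readouts as potentially confounded and rest your case on the femur.

The rescue tests whether the renal defect explains the skeleton, while the reporter locates Cre activity elsewhere. Your intact femoral allele is helpful, but bulk PCR can miss a small population such as growth plate cells, and it says nothing about the pituitary or parathyroid.

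Set up both now. Give four pairs to the rescue, and cross spare Cre-positive males to Ai14 females. At weaning, randomize mutants and littermate controls to matched diets containing about 0.6% or 1.2% phosphorus, keeping calcium adequate, and collect at eight weeks. Aim for eight to ten per group, balanced by sex. Check your expected yield first, since that may take all six pairs and two litters each. Measure body and femur length, BMD and trabecular bone, reporting limb and spine separately, and confirm early that serum phosphate actually rises. High phosphate can raise PTH and calcify kidneys, so check both. The result you want is a narrowing of the genotype gap on the supplemented diet.

For Ai14, three or four double positives and two Cre-negative controls are enough. Examine kidney, vertebrae, spinal cord, growth plate, long bone, marrow, pituitary, thyroid with parathyroid, and gut. Ask about import quarantine today, as it could consume your margin.

Keep some money for FGF23, PTH, calcium and creatinine on the stored serum, and collect urine from the new cohort. Inappropriately high phosphate excretion is your direct link to the kidney. The carcasses can supply additional tissues for recombination PCR cheaply, which is also your fallback if Ai14 is delayed.

I'd skip the osteoblast cultures. With the allele intact in femur, normal behavior would add little, and a difference could be carried over from the animal's environment. They become worthwhile if the reporter labels osteoblasts. If restoring phosphate fails to rescue, consider a developmental spinal defect, acidosis or altered vitamin D metabolism, and soften the phosphate claim.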